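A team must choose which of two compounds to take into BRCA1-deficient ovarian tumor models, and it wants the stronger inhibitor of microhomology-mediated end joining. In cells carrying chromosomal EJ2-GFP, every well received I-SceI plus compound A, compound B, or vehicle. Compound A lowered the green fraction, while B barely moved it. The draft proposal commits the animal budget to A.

**Every well received nuclease. Why does that matter?**

Nothing shows whether either compound produces GFP by itself. Added background could conceal strong inhibition by B and reverse the ranking.

**What should precede the choice?**

Test both compounds and vehicle with and without I-SceI, matching dose and duration. If background is unchanged, the comparison is reasonable.

**What if B raises background appreciably?**

Treat the ranking as confounded. Compare both compounds on non-replicating reporter plasmids cut in vitro, correcting against intact plasmids for each treatment. Reduced repair there supports chromosomal inhibition without proving it.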